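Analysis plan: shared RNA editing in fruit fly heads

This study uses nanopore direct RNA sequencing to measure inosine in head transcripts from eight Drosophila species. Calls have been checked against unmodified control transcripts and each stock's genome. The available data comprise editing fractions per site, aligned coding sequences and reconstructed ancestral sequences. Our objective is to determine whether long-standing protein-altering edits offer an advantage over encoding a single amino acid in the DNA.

Rationale. No site will be excluded for recreating an ancestral residue. Past tolerance of G is expected under both adaptation and compensation, so that filter cannot separate them. We will instead test the null hypothesis that every site simply prefers A or G, with the latter becoming G at least at the neutral rate.

Site definition. Each ancestor-to-descendant path will be analysed separately. Ancestral editing requires editing in two species other than the tested descendant, including one descended from that ancestor, and their levels will be averaged. The tested species will also be omitted from conservation filtering, because including it would selectively remove substituted sites.

Bound. N and S denote nonsynonymous and synonymous sites edited above 10%, and Nw and Sw denote those below 5%. We assume that weak sites prefer A and that selection removes stronger unwanted editing at least as efficiently. The A-preferring strong class is then at most NA = S × Nw/Sw, and the G-preferring class is at least NG = N − NA.

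Primary test. Background nonsynonymous and synonymous A-to-G rates, RN and RS, will come from ancestral adenosines retained in two other species. Observed substitutions at strong recoding sites will be compared with NA × RN + NG × RS. Each simulation will sample every editing and substitution rate from a normal distribution with binomial variance, followed by Poisson draws of NA and both substitution counts. P is the proportion of totals no greater than the observation. The adaptive fraction is the never-substituting share of N whose removal brings the median to that observation.

Robustness. Cephalopod results conflict between laboratories, and the finding cannot be assumed for flies. We will therefore change species sampling and the ancestral editing rule one at a time, then examine alternative trees and thresholds. Backgrounds will be recomputed within edited genes, over 200 bases from recoding sites.

Limits. Overlapping paths are dependent, and few sites or short branches give little power. Conclusions will concern shared, strongly edited sites collectively.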